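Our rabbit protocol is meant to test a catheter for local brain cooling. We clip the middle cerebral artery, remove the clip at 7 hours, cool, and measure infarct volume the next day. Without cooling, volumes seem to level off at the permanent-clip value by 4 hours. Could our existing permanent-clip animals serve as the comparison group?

**Best answer:** The usual shortcut equates late reopening with never reopening, but it overlooks reperfusion injury that begins after volumes level off. Spontaneously hypertensive rats can have permanent-sized 24-hour infarcts with release at 2 to 4 hours, yet roughly 50 percent larger ones with release at 6. Anything similar in rabbits could hide a real benefit of cooling. Compare against uncooled, catheterized rabbits unclipped at 7 hours. The rat evidence is limited and mixed across labs, so include a concurrent permanent group to learn whether your model overshoots at all.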